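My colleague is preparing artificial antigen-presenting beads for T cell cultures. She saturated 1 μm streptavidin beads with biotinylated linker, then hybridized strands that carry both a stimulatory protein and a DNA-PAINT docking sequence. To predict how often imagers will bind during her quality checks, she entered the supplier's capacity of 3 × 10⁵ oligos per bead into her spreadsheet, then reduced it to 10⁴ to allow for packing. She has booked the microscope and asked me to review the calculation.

Even her reduced figure is probably too high. Beads assembled in this order can offer only 10² to 10³ usable sites, roughly a thousandfold below capacity. That expectation rests on one product, so she should measure her own. A bulk DNA assay would not settle it, because it includes unreachable strands.

I would have her record whole beads with HILO illumination and an astigmatic lens, starting at 500 pM imager for 30 minutes with 100 ms frames. A concentration chosen from capacity would give almost no events. She should isolate each bead's localizations and merge those that coincide in consecutive frames into events, E.

Next she should simulate beads with various site numbers N, using binding rate k_on × c and her imager's off-rate, and find the N that reproduces each E. This accounts for missed and repeated visits. With k_on = 10⁶ M⁻¹ s⁻¹, N should be near E/0.9.

The count should hold when she halves the movie, and noncomplementary beads should give far fewer events. Her spreadsheet must use the same assumed on-rate. The result describes sites available to imagers and does not measure protein loading.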